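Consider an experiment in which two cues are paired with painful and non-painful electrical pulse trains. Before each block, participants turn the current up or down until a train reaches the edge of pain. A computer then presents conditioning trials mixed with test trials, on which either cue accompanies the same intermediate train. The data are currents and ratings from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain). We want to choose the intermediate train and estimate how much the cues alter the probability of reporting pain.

The natural first attempt is to reuse the self-set threshold train. To see why that overshoots, approximate a test rating as

R = T − D + B + C + e.

Here T is the calibration target, D is the reduction from delivering fewer pulses, C is the cue effect centred across cues, and e is symmetric noise. B is the extra intensity felt when a self-adjusted stimulus is imposed among painful trials. Lost control, unpredictability and sensitization may all contribute, in unknown shares.

About half the ratings exceed zero when T − D + B = 0. Simple reuse makes T and D zero, leaving B unopposed. Because ratings bunch near threshold, a few surplus points make most trials painful. B can even outweigh a lower target and a cut from five pulses to three combined, leaving roughly three quarters painful. The procedure follows from these terms.

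1. Limit avoidable differences by making calibration resemble testing, with a neutral cue of the same type.
2. Lower T by having participants set five pulses (0.5 ms each, 5 ms apart) to −5 or below.
3. Make D positive by testing with at most three pulses at that current. Start conditioning with one and seven pulses.
4. Since calibration cannot reveal B, pilot with unpredictable, computer-delivered tests among conditioning trials. Average the two cues' proportions above zero, seeking about 0.5.
5. If the average is too large, try two pulses or T = −10. These extensions are untested, so pilot afresh, lengthening the painful train if it no longer hurts.
6. Recalibrate between blocks, matching the test stimulus across cues. B returns with each self-adjustment, so follow current, mean rating and proportion painful by block. Higher currents resemble habituation, but higher ratings alongside them suggest overcorrection.
7. Estimate conditioning within each person as P(painful | pain-paired cue) − P(painful | safe cue), because either proportion's distance from 0.5 also depends on calibration.

Evidence about B is sparse and comes from healthy adults, so its size must be checked locally.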